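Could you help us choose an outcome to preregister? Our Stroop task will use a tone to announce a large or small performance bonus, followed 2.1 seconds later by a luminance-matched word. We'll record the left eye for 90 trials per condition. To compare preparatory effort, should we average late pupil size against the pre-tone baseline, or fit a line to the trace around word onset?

The choice matters because your event falls at the very end of the period you're observing. In a system that responds gradually, a fresh input shows in the rate of change before it amounts to much in the total. With a fixed wait, effort appears to come at the last moment, so the pupil will probably have accumulated little of the bonus effect by onset. The average could commit you to a false negative.

Preregister the fitted line, whose slope captures this preparation better. Use approximately −700 to +300 ms around the word, on each participant's cleaned condition averages. As that window isn't well established, state that you'll fix its start where the pooled trace begins its final climb, before separating the bonuses. List size as secondary, and predict faster dilation for the large bonus.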